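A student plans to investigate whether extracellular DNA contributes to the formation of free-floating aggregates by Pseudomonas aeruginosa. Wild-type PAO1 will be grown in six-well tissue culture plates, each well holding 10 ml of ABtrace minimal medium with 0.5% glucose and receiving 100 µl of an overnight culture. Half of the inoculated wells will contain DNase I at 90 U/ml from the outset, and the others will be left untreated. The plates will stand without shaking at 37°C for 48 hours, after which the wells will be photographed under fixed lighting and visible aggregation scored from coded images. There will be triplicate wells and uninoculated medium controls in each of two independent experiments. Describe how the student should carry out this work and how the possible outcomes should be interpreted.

A cell entering these wells finds ample glucose and begins dividing. As the population grows, oxygen becomes scarce beneath roughly a centimetre of still medium, and some cells lyse and release DNA that can bind neighbours together. Both groups experience the same conditions, but treated cells meet DNase before most of this matrix forms.

One concern is that DNase might suppress growth, leaving too few cells to aggregate. Erasing visible clumps this way would require a substantial loss of biomass. The enzyme does not reach the chromosome of an intact cell, and glucose supplies the carbon, so such inhibition is unlikely. Comparing turbidity after thorough dispersal at the end would confirm this.

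The enzyme could also fade as bacterial proteases accumulate. AB medium supplies the magnesium and calcium it needs, and it is present throughout early aggregation, so late decay would more probably weaken a difference than abolish it. Finally, loose aggregates can break or gather when a plate is carried, so they should be photographed before any mixing or sampling.

The student should proceed as planned, using one well-mixed inoculum per experiment, adding fresh sterile DNase or an equal volume of its buffer, and keeping the plates level and humidified. At 48 hours, the plates should be moved gently and the coded images scored on a predefined scale that separates floating clumps from attached film. The likeliest result is visible aggregation in untreated wells and turbid cultures with fewer or smaller clumps under DNase, while uninoculated wells stay clear. This would support a role for extracellular DNA in forming or stabilizing the aggregates, without making it the only matrix component. Unchanged aggregation would suggest that accessible DNA is dispensable here, provided that the spent medium still digests added DNA. If untreated wells do not aggregate, the experiment is uninformative.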